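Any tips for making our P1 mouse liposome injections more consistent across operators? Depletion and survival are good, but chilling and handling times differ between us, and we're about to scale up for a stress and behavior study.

Standardize chilling and total time away from the dam first, since both are stressors in their own right. Chill one pup at a time on a barrier over wet ice, typically for two to four minutes, until the toe pinch response disappears. Rewarm on a pad at 35 to 37°C until pink and moving, and use one separation time, say 20 minutes, working in small batches.

Since depletion and survival are good, keep the injection itself as it is. Run one shared practice session to agree on grip, timing and gently resuspending liposomes before each load.

Have every operator inject coded treatments across all groups, so that operator never tracks condition. Log chilling, recovery and separation times per pup, and compare them after the first few litters to catch drift.

When you scale up, include saline and uninjected pups, both stressed and unstressed. The procedure or empty liposomes, which microglia engulf, might add a second challenge, and these groups test whether stress alone changes behavior.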